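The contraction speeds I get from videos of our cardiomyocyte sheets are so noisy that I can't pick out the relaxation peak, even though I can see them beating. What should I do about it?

My best bet is that the movement between frames is too small compared with the tracking noise. Relaxation is slower than contraction, so its peak disappears first. You can often recover it from existing videos by comparing frames about 20 to 30 ms apart and using larger tracking windows, around 32 px. Keep only textured regions that visibly move, and smooth the x and y components before calculating speed, since taking the magnitude turns noise into a raised baseline. A Savitzky-Golay filter spanning about 50 ms, with at least five frames, is a reasonable start. Then average speeds across regions, align 10 to 20 regular beats on their contraction peaks, and average those.

If that isn't enough, look at the rest period between beats. Random vectors suggest poor contrast or compression, so use phase contrast, add light without saturating, and save uncompressed. Vectors that move together indicate vibration, so switch off nearby pumps and fans and isolate the microscope. A regular ripple in overall brightness means flicker, which calls for a steady LED and the room lights off. If the baseline is quiet but the peak is smeared, regions are probably beating at different times and should be analysed separately.

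For new recordings, aim for 60 to 100 frames per second for 20 seconds, with a 10x objective, low gain and a fixed exposure of about 5 ms. At 30 frames per second or less, the peaks may be poorly sampled. Hold the cells at 37 °C and, if you can, pace them slightly above their spontaneous rate so the beats line up.

As a fallback, plot displacement from a relaxed reference frame, or try MUSCLEMOTION in ImageJ, and report time to 50 and 90 percent relaxation. This avoids differentiation, which amplifies noise. Whichever you use, keep the settings identical across groups, because smoothing lowers peak speeds.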